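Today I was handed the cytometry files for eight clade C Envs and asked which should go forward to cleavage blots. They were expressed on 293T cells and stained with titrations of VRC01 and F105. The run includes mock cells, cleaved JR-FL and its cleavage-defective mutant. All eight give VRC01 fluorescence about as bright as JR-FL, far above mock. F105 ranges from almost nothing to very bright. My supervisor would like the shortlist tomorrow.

My first instinct is to divide VRC01 by F105 and rank the results. Is there any reason not to? That ratio misleads when the CD4 binding site is shielded, for instance by the 197 glycan, and both antibodies sit near background. A cleaved Env can then look like a failure, and I would need to judge PGT151 and the non-neutralizing antibodies separately against 2G12 or PGT121.

Here, though, every Env stains brightly with VRC01. Each reaches the surface with that epitope accessible, so none can be rejected for want of a numerator. The spread comes from F105, which is what I want the ratio to detect. The ordinary analysis fits.

I'll subtract each antibody's mock value, choose a common concentration near the plateau, and calculate VRC01/F105. Where F105 is indistinguishable from mock, I'll report a lower bound. Envs resembling cleaved JR-FL go on the shortlist, and those resembling its mutant are probably uncleaved or open. The planned blots will confirm processing, and I need no additional stains.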